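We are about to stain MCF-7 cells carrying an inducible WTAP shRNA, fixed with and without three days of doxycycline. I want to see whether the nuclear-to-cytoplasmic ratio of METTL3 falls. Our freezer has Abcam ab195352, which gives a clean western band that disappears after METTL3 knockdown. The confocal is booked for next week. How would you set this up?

Order Proteintech 15073-1-AP for this staining. Although ab195352 passes knockdown tests and detects both pools on westerns, it largely misses cytoplasmic METTL3 in immunofluorescence. A real shift could look like nuclear dimming or no change.

Titrate the replacement against METTL3-depleted cells in both compartments. Because the evidence comes from one laboratory, confirm that it detects a cytoplasmic gain seen in blots of parallel fractions and, ideally, by anti-tag staining of tagged METTL3. Then divide each cell's nuclear mean by its cytoplasmic mean, subtracting background from each first, and report both values alongside the ratio.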